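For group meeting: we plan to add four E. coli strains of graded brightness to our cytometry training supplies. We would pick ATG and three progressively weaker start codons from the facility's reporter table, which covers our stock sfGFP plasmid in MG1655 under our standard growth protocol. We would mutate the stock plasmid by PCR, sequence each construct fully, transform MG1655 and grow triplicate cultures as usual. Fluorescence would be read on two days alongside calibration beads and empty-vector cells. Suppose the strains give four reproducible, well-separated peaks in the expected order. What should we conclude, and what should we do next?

Four reproducible peaks in the predicted order are what we would expect if the start codons set different rates of translation initiation. Could we be fooling ourselves? Start codon strength depends on the surrounding sequence, host and growth conditions, so a borrowed ranking might mislead us. But our table covers this very plasmid in MG1655 under our own protocol, and the measurements agree with it. PCR could have introduced a change in the fluorophore, promoter or replication origin, but sequencing each construct fully takes care of that.

We might worry that the dimmest strain is just autofluorescence, or that the spacing reflects instrument drift. The empty-vector cells show us directly where background lies, and the beads put both days on a common scale. Plasmid loss or a mixed culture would tend to produce a dark subpopulation or shoulders, which is hard to square with clean separation across triplicates on two days. Clumps or coincident events could add a bright tail, but they would hardly create four strain-specific peaks in the right order.

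There remains some chance that expression burden or cell size contributes to the exact brightness ratios. That would matter if we were claiming precise initiation efficiencies. Our trainees only need populations that they can reliably tell apart under the usual growth protocol, and that is the property we have tested, so further mechanistic work would not change our decision.

We can conclude with good confidence that the strains work as a graded training set. We should freeze glycerol stocks of the verified clones, file their sequences and bead-calibrated histograms with the settings we used, and start teaching with them.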